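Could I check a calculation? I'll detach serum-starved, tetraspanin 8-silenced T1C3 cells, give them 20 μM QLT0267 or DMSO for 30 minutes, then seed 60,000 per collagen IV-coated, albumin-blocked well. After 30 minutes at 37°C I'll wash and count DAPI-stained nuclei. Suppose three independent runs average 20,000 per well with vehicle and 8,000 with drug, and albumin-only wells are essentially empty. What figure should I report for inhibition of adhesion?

Let's follow a cell through the hour. It starts serum-starved, is lifted from its dish, and spends 30 minutes in suspension with drug or DMSO. It then settles onto collagen IV and has another 30 minutes to engage its integrins before the wash. If it holds on, we count its nucleus.

Could the drug simply kill it along the way? Starvation, loss of anchorage and inhibition of integrin-linked kinase can all weaken survival signalling, so we should take the possibility seriously. But to explain our counts, the drug would have to kill or disable about 60% of the cells that would otherwise attach, within one hour. Apoptosis from lost survival signalling generally takes several hours or longer, and melanoma cells tend to tolerate brief suspension well. We would need acute toxicity, which is unlikely with this exposure. A dye-exclusion count on a parallel suspension at 60 minutes would document that cheaply.

We might also worry that detachment and waiting leave the cell less adhesive. They may, but the vehicle cells have the same history, and a third of them attach, giving us plenty of signal with room to move either way. The empty albumin wells tell us that attachment depends on the collagen and that there is essentially no background to subtract.

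So we calculate (20,000 − 8,000)/20,000 and report 60% inhibition of adhesion to collagen IV relative to DMSO, in tetraspanin 8-silenced cells treated with 20 μM QLT0267. Attachment falls from 33% to 13% of the cells seeded, a drop of 20 percentage points, but the inhibition figure is 60%. For the error bar, we calculate inhibition within each run against its own vehicle and give the spread across the three runs.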